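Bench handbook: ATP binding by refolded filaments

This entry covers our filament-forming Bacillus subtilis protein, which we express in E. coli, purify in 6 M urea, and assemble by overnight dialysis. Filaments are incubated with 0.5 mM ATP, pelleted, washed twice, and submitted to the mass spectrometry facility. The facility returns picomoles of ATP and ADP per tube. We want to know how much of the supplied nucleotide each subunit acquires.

1. Reserve filaments from every batch before ATP is opened, and extract a portion immediately. This step matters most, because urea and dialysis may leave host ATP and ADP behind, and no protein-free blank can detect them.
2. Set up replicate tubes of filaments plus ATP (A), ATP only (B), reserved filaments only (C), and buffer (D). Tube C shows how much inherited nucleotide survives handling.
3. Spin and wash all tubes on one schedule. Washing removes some bound nucleotide, so results are minimum values.
4. Measure protein in each resuspended pellet, since recovery varies. Extract with 80% methanol containing labeled internal standards to correct for analytical losses.
5. Request solvent injections before C and D to exclude instrument carryover. Also request separated peaks, because ATP fragments to ADP in the source.
6. Record (A − B)/subunits in A, (C − D)/subunits in C, and the first minus the second, all in moles per mole. Only a difference beyond replicate uncertainty counts as acquired nucleotide.
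7. Never reuse an old value for C. Traces are likely, but the evidence is too slim for a standard correction.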